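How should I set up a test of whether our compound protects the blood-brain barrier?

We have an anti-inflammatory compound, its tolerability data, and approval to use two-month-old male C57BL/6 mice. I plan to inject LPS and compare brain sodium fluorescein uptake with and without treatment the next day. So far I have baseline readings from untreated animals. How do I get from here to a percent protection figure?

Best answer: You first need a dependable leak in mice that survive, and one LPS injection may not provide it. Even in the evening, 3 mg/kg can leave almost nothing for your compound to prevent, while 5 mg/kg can kill animals and leave you comparing survivors. Give 2 mg/kg on two consecutive evenings instead.

1. House the mice on a 12-hour light/dark cycle. Prepare one lot of E. coli O55:B5 LPS at 0.5 mg/mL in PBS, and thaw aliquots no more than twice.
2. Inject 2 mg/kg intraperitoneally one hour after lights-off (ZT13), under red light. Give controls vehicle.
3. Repeat 24 hours later, using the first day's weights. Monitor weight and humane endpoints throughout.
4. After another 24 hours, inject 100 µL of 100 mg/mL sodium fluorescein subcutaneously. Wait 45 minutes, anesthetize, collect serum, and perfuse with cold heparinized PBS.
5. Dissect, weigh and homogenize each region. Separately mix tissue supernatant and 1:200 serum with equal volumes of 2% trichloroacetic acid. Refrigerate overnight, centrifuge, dilute 1:1 in borate buffer, and read against standards.
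6. Correct for dilutions. Divide fluorescein per gram of tissue by fluorescein per microliter of serum to obtain uptake in µL/g.

Using mean uptakes, percent protection is 100 × (LPS alone − LPS with compound) / (LPS alone − vehicle). A weak leak puts that denominator near zero and makes the answer unstable.

The schedule rests on limited work in young males, and results elsewhere are mixed. Before adding your compound, confirm survival and separation from time-matched controls in a small cohort. If separation is poor, examine lighting, timing and LPS handling before increasing the dose. Any protection you find will apply to small-molecule leak, and may not extend to bacterial sepsis.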